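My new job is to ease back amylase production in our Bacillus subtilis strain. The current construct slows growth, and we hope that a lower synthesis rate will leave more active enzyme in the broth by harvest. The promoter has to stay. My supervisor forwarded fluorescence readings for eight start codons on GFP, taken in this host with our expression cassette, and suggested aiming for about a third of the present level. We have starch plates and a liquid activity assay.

I need to vary the start codon on the amylase gene itself and let enzyme output pick the winner. The codon that gives a third on GFP could give nearly full expression here, or very little. Our cassette keeps the upstream DNA constant, but the bases after the start now encode a signal peptide, and the message may fold quite differently. I cannot even rely on the order of the common starts.

The evidence I know for this is narrow and comes from E. coli. Bacillus may tolerate a different range of starts, so I will check by comparing my eventual ranking with the GFP readings wherever the codons overlap.

First I will read the opening codons for another in-frame start, which could keep amylase coming whatever I change. Then I will order a primer with N at each of the three start positions, build the pool and sequence it to see that the four bases are evenly represented.

How many transformants do I need? With an acceptable fraction f, the chance of at least one hit among n is 1 − (1 − f)^n. A hundred gives me 79% if only one of the 64 codons will do, and 99% if three will. That is manageable on starch plates, even if many clones are inactive.

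I will pick a spread of halo sizes and measure broth activity and biomass beside the unchanged strain. The best performers get sequenced, rebuilt and tested again, however odd their codons look. Before reporting that synthesis went down, I will measure amylase protein in both cells and broth, trying a wide range of dilutions for every construct. My blank will be an amylase-free strain, since a codon that was dark on GFP might work here.

If I can only manage a few constructs, I will make the standard start and its nine single-base neighbors and rank those on amylase.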